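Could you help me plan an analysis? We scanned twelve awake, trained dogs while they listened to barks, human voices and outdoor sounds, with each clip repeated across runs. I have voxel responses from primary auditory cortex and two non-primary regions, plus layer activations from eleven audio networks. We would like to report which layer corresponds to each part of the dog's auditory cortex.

Assign the layers using two metrics. A winner can replicate beautifully across dogs yet shift when the metric changes, so a single-metric bootstrap can overstate certainty. Regression can ignore features dogs lack, while representational similarity analysis (RSA) counts them against a layer. Neither is known to be correct.

1. Fit cross-validated ridge models from each layer's time-averaged activations to each voxel. Score held-out predictions as squared correlation divided by the product of the measured and predicted responses' reliabilities. For each dog, take the median best layer across each region's voxels.
2. For RSA, calculate one minus the Pearson correlation between patterns for all clip pairs, in every layer and every dog's regions. Select the layer with the highest Spearman correlation to the region's dissimilarities, and score it on held-out clips. Estimate the ceiling by correlating each dog's dissimilarities with the others' average. This requires multivoxel patterns.
3. Keep only networks that outpredict a spectrotemporal filterbank. Convert winners to (index − 1)/(number of layers − 1) and average across dogs.
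4. Make the comparison that matters most. Across network-region pairs, correlate regression depths with RSA depths. Then correlate depths between two groups of six dogs within each metric. Poor agreement between groups means noise. Strong agreement between groups with much weaker agreement between metrics means metric dependence, which more dogs probably won't cure.
5. Under each metric, test regional depth differences with paired signed-rank tests across networks. Confirm that the ordering vanishes when weights are permuted within layers.
6. Plot primary against non-primary depth in adjacent panels, one per metric, with one point per network. Name a layer outright only where the metrics agree, and label other assignments by metric.

Build the paper on what survives both, which may be only the order of regions. The evidence for this disagreement comes from limited human fMRI, so let step 4 establish its size in dogs. Even agreement would not show that dogs and networks compute alike.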